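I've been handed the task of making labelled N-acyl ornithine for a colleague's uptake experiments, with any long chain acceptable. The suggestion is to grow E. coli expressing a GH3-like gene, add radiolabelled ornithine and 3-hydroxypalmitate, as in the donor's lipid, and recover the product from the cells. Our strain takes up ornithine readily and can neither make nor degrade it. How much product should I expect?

Dilution or loss of the label would be the usual fear, but this strain's ornithine metabolism answers most of that. The weak point is treating a cell as a reaction vessel for the second ingredient. Cells process what they take in, so an enzyme can go short of something that is plentiful in the medium.

My fatty acid will be converted to acyl-CoA on entry, while the enzyme should want it free. That kind of shortage probably explains why an active GH3-like enzyme can produce nothing detectable in E. coli. I could spend the whole vial of label, recover no product, and blame the gene.

I'll do a small trial in crude lysate first: 100 µL of extract, 35 µM labelled ornithine, 5–10 mM ATP, 10 mM MgCl₂ and Triton-dispersed fatty acid, in 200 µL of Tris at pH 8, for an hour at 30°C. Palmitate and 3-hydroxypalmitate go in separate tubes, as the hydroxy acid can give far less signal, though homologues may vary. After comparing both with empty-vector lysate by TLC, I'll pool reactions with whichever acid works better.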